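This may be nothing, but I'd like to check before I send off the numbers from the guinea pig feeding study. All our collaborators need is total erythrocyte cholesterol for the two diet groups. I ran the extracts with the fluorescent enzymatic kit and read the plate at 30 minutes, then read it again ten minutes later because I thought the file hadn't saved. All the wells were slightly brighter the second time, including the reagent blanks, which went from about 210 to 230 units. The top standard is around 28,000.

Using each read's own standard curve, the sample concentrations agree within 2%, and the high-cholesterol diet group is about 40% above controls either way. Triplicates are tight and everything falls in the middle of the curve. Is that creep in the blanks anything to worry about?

No, that creep is normal, and you can send the numbers. The fluorescent probe in these kits slowly oxidises in air and light, even without cholesterol present, so the blanks get a little brighter as the plate sits.

Your results show that it hasn't affected the measurement:

- The rise of 20 units is less than 0.1% of your top standard, and negligible for samples in the middle of the curve.
- Each read has its own standard curve, which accounts for background shared by the standards and samples.
- Agreement within 2% is ordinary assay variation, and the 40% difference between diets holds either way.

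I'd report the 30 minute read with its own curve, since that was your planned endpoint, and keep the second file in your records. There's no need to average the two or repeat the plate.

When you send the results, state what the cholesterol is normalised to, such as cell number, packed cell volume or haemoglobin. Give one value per animal, averaged from its triplicates, along with each group's mean, standard deviation and number of animals.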